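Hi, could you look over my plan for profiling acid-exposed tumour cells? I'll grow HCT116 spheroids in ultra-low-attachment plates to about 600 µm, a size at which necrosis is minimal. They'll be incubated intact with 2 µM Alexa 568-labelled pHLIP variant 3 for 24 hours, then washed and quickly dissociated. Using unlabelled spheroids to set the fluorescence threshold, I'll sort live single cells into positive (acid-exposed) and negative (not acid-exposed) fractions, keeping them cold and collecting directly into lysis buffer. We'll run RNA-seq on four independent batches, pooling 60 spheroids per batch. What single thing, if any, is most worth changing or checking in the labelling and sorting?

Let's follow the probe and ask how a cell becomes fluorescent. We want acid-driven insertion, but pHLIP also adsorbs to membranes at neutral pH, and over 24 hours cells will endocytose both adsorbed peptide and peptide in the medium. Washing won't remove that internal pool. The outer cells meet the full 2 µM first and are also the least acidic, so we have a route to labelling that runs opposite to the gradient we want.

Next we wash and dissociate. Returning to neutral pH can reverse insertion, and a protease could clip off exposed dye. Speed limits those losses, though any that occur would increase the share of signal coming from internalised probe. Dead cells can take up dye indiscriminately, but we have little necrosis and a live gate. Handling can induce stress genes, but both fractions share a quick dissociation and cold sort. The peptide might itself perturb expression, although both fractions are bathed in it and we have no particular reason to expect that to rival the effects of acidity.

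Now we draw the gate. Unlabelled spheroids tell us only where autofluorescence ends, so a cell that took up probe at pH 7.4 can count as acid-exposed. We could end up with most cells positive and a negative fraction made of those the probe reached least. Because depth also tracks oxygen and proliferation, RNA-seq would give convincing differences anyway, and four batches would faithfully reproduce the mistake.

The risk most worth addressing is therefore pH-independent uptake being scored as acid exposure, and we should change the gating control. Before sequencing, we label small, loose HCT116 aggregates at the same dose and duration in medium held at pH 7.4, alongside a set at about pH 6.5, and process both like the spheroids. If they separate, we set the threshold above the labelled neutral population. If they overlap heavily, we shorten the labelling until they separate before committing the four batches.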